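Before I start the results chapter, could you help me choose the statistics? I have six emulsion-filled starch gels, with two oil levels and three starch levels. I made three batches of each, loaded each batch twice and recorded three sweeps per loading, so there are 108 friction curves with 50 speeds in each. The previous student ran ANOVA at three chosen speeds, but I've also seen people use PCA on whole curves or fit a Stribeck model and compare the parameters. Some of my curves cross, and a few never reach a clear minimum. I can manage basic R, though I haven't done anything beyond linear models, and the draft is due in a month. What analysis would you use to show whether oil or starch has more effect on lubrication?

Use a two-way ANOVA on a few summaries of each curve, with batch as the replicate, and compare oil and starch by effect size. Your 108 curves represent 18 independent batches, and once you average to that level for each sweep, ordinary linear models are all you need.

1. Plot the curves by sweep number, and average only same-numbered sweeps across each batch's two loadings. Each sweep works the gel further, and friction may fall more in low-oil, high-starch gels, so pooling sweeps or dropping the first could distort your comparison. Make sweep one, the nearly intact gel, your primary analysis and repeat it for the others. Pool only if the sweeps agree within replicate scatter for every gel, and drop the first only if it differs on new surfaces alone.

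2. Choose low, middle and high speed windows from the overall curve shape before testing anything, and calculate mean log friction in each. Windows are steadier than single speeds, and crossing curves won't cancel out as they would in an overall average.

3. For each window and sweep, fit lm(y ~ oil * starch), with both predictors as factors, and check the residual plots. You should have 12 residual degrees of freedom. Add day as a block if you made the batches in complete sets. Fit the change from sweep one to three too, to test whether the gels respond differently to rubbing.

4. Look at the interaction first. If it's substantial, report the oil effect at each starch level, using emmeans. Apply a Holm correction across the three windows.

5. Report percentage changes in friction with 95% confidence intervals, plus each term's share of the total sum of squares. These show which matters more, though only over the oil and starch ranges you tested.

For the main figure, fit the same model at all 50 speeds and plot the oil and starch contrasts against speed with pointwise confidence bands, one panel per sweep. Treat it as descriptive. It will show where the curves cross, and you may find that oil dominates at some speeds and starch at others.

PCA on each sweep's 18 log curves is a useful fallback if no natural windows appear, as you can run the same ANOVA on the first two scores. I'd skip Stribeck fitting, because curves without a minimum leave some parameters poorly determined. A mixed model is only worth learning if you need the batch and loading variances, since in this balanced design it gives essentially the same treatment tests.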